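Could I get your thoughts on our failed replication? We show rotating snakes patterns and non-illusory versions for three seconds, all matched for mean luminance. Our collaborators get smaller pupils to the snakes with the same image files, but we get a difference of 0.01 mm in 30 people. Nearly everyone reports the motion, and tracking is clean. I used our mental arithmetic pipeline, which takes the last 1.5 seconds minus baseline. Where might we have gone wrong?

Your window is the likeliest culprit. It suits slow dilation from mental effort, whereas constriction to a motion illusion can start within half a second and may have faded by 1.5. Overlay your difference trace on your collaborators' to separate these possibilities:

1. An early dip means you averaged too late. Reanalyse with their exact window and baseline, and report the full three-second mean alongside your original result. Long means dilute dips, so also compare slopes within participants over roughly 400 to 650 ms, checking that timing against their traces.
2. No onset response in either condition suggests misaligned markers or heavy smoothing. Check both against raw trials.
3. Normal but identical responses point to presentation. Match their gamma, image size and fixation instructions, and use a photometer, since identical files can differ across monitors.

Before attributing a dip to perceived motion, check that the patterns also match in contrast, colour and spatial frequency.

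If it's still unclear, swap raw data and run each other's pipelines before testing anyone else.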